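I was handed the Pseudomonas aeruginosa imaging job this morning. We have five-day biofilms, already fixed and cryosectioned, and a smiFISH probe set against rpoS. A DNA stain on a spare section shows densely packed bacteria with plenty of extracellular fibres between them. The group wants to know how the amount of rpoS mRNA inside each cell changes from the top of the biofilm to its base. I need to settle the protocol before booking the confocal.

My default is to permeabilise, hybridise and image, and the weakness of that in biofilms is that it misses RNA bound to extracellular DNA. The DNA keeps probes off those transcripts. If I were after RNA on the fibres, I would need unfixed material and a titrated partial DNase I digestion, around 0.05–0.1 mg/mL for 30 minutes at 37°C, before hybridising.

But the group wants mRNA inside each cell. That RNA is not complexed with the fibres, and the barrier my probes face is the cell envelope. Digesting the matrix would add a variable without uncovering anything I have been asked to measure, so the ordinary protocol stands.

I will permeabilise the sections, hybridise overnight, wash and collect stacks at constant settings. Scrambled probes and an rpoS deletion strain will give me the background, and ssrA probes will show whether cells at every depth can be labelled. Then I will segment the bacteria, subtract background and plot intensity per cell against depth, treating each biofilm as one replicate.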